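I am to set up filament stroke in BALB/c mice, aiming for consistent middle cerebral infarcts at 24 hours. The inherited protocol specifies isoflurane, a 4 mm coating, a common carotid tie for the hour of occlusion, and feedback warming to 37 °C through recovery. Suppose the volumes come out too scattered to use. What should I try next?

Most people would blame uneven cooling, but temperature is controlled throughout.

What bothers me is that we block a supply route upstream of the place we care about. Anything else served by that route may fail too, and its failure gets counted as the intended effect. Immunologists who deplete Sec22b to stop one delivery pathway inside cells can also lose a separate set of compartments, possibly through misrouting, and so risk giving the first pathway too much credit.

Here the carotid may also be feeding the posterior cerebral artery. It does in about half of C57BL/6 mice, which lack that artery's basilar connection. If my mice are similar, some will have inflated lesions, and I would mistake a mixture of two kinds of stroke for erratic surgery.

In C57BL/6, closing the carotid can infarct the hippocampus and thalamus and roughly double the volume. Labs disagree on this, and for BALB/c it is only my suspicion, so I will first look at posterior sections from the largest lesions. If those structures are involved, I will pilot three changes together: leaving the common carotid open, tying the pterygopalatine artery temporarily to curb collateral flow, and shortening the coating to 1.5 mm to clear the posterior artery's origin. I should then see Doppler flow fall by over 80%, with the hippocampus and thalamus spared.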